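Biological functions share equipment, so breaking one often breaks another. Take ATG2A, which bridges two membranes and passes lipids between them. Mutants meant to stop the passing may also weaken the bridge, though evidence is thin, so their failure can't simply be pinned on lipid transfer.

Or take Sec22b. Deplete it to close one supply route in dendritic cells, and endosomes that also help present antigen can disappear. Either way, you risk overrating the function you aimed at.

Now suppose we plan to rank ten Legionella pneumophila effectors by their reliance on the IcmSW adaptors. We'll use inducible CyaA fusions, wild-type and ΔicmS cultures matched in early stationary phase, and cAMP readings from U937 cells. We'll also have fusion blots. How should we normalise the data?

Any ratio we calculate lumps together everything that deletion does. So what is our bridge, our missing endosome? It's DotL, the exporter's coupling protein. On entering stationary phase, the mutant alone degrades it. Even adaptor-independent effectors will slide towards the dependent end of our scale, and neither matching growth phase nor correcting for expression brings them back.

Here, luckily, we can get in before the damage, because Dot/Icm already secretes during exponential growth. Induce in early exponential phase, wait about 2.5 hours, and harvest in late exponential phase with DotL still intact. Then subtract a secretion-deficient strain's background and divide mutant cAMP by wild-type cAMP. Before ranking anything, check that independent RalF is near one and dependent SdeA far below.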